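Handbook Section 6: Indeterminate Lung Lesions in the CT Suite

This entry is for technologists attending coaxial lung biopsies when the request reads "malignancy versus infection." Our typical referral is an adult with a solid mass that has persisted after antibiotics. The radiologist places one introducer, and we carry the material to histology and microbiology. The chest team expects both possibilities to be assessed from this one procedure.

1. Place two or three cores in 10% formalin and request organism stains, because cores remain our best single specimen for cancer and can also show infection.
2. Before the introducer comes out, hand over a 10 mL syringe for aspiration through it. This avoids another puncture and often works in stable patients when coring has failed.
3. Allocate the agreed sterile volumes for culture and, where plausible, tuberculosis PCR. Do this first, because formalin kills organisms.
4. **Always fix the remaining aspirate in formalin for a cell block.** Giving microbiology the whole syringe discards a second chance to find tumor. Although less sensitive than cores, the block catches some cancers they miss, including ones with benign-looking cores, and may halve false negatives.
5. Flag malignancy in either specimen, since one positive is enough. Suspicious lesions need further work even with negative pathology or positive cultures.
6. Enter each result separately in the log. The supporting evidence comes from one center, so we need to count our own block-only diagnoses.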